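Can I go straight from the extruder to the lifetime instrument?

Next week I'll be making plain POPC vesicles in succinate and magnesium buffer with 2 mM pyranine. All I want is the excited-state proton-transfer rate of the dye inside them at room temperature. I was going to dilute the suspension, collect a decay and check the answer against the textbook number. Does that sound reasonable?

Run a column first. After extrusion, most of your pyranine is outside the vesicles, and dilution doesn't change that proportion. You could get reassuring agreement with the textbook while barely seeing the molecules you care about. The trapped ones decay more slowly, at an apparent rate around half the usual 9 ns⁻¹.

Put the suspension over Sephadex G-25 in a NAP-10 column and collect the vesicles, which emerge ahead of the free dye. Use 400 nm light and watch the decay at 470 nm. Fit the earliest part with your instrument response in the model. You could begin the fit around 5 ns⁻¹, but don't lock it there.

Avoid writing up the slower decay as evidence that pyranine sticks to the bilayer. That is one candidate, but conditions in the enclosed solution might explain it too, and the measurement is done the same way regardless.

Use the number you get from the cleaned-up vesicles, and make the same preparation your control if you ever add a protein.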